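A microbiologist would naturally assume that a flask of uninoculated medium accounts for the medium's colour. But I read that bacteria can lighten brown wood hydrolysate, probably by degrading some components. Lost colour then cancels gained cloudiness, and a growing culture looks stalled. The general trouble is a background that moves while sharing the signal's channel.

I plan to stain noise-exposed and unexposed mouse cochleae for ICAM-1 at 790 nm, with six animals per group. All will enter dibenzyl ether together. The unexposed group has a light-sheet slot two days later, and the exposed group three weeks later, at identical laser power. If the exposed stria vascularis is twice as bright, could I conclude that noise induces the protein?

I too would be treating background as fixed, when any change in it gets booked to the target. My stria corresponds to the coloured medium, and the antibody signal to the cloudiness. The direction differs, though, and the analogy couldn't have told me that. After one to two weeks in dibenzyl ether, the stria gains fluorescence at 647 and especially 790 nm, for unknown reasons. Storage alone could produce my apparent induction.

The microbiologist can spin out the cells and read the background separately. I can't, so I need to prevent the change, however stable my dye is. I'll clear a mixed batch from both groups for each session, starting dehydration about three days ahead, and image within a week. Each batch will include a control without primary antibody, and nothing will go on the rocker, which can rupture the organ of Corti.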